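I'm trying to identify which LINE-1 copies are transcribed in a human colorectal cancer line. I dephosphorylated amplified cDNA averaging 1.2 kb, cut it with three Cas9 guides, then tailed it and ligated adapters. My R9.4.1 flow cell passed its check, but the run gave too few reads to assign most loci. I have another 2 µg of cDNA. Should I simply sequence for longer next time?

I would remake the library. Open the old run's pore report, where I expect you'll find adapter dominating. By the rule 3 × µg ÷ kb, your remaining sample has about 5 pmol of ends. Dephosphorylation spares their 3′ hydroxyls, which probably attach to just one adapter strand and bring useless adapters through cleanup. Extra hours won't cure that.

The main fix is to make those ends unreactive beforehand. Put your 2 µg in 50 µL of transferase buffer containing 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂. Allow two hours at 37 °C, stop at 75 °C for 20 minutes, and recover on beads.

Dephosphorylate and cut as before. Then strip off Cas9, which masks one cut end, using thermolabile protease (typically 56 °C for 10 minutes, then 70 °C for 15). Tail, ligate and clean as usual.

Protease alone should roughly quadruple your data, while both changes may raise it tens of times. The evidence is slim, so verify that the adapter state has almost gone and that reads extend both ways from each guide.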